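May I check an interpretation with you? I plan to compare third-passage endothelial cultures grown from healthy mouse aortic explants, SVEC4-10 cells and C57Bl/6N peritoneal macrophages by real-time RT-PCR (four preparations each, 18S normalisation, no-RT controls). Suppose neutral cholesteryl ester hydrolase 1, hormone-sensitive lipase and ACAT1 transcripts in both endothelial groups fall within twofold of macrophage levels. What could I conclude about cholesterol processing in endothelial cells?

Aortic explants can carry macrophages, so the source of the transcripts deserves consideration. To supply half the macrophage signal, however, contaminants with similar expression would have to contribute roughly half the RNA. That is implausible after three passages of endothelial outgrowth, and carryover cannot explain the same result in the established SVEC4-10 line.

Normalisation is less exact. Dividing endothelial cells, especially transformed ones, may contain more ribosomal RNA than largely non-dividing peritoneal macrophages, so 18S need not cancel per cell. A rough two- to threefold difference would undermine a claim of equal copies per cell, but it would tend to understate endothelial expression and could not create it.

The benchmark also depends on cell state. Serum exposure, passaging and any macrophage elicitation can shift lipid-handling transcripts, and hormone-sensitive lipase is only modestly expressed in macrophages. These differences limit the meaning of a twofold match, but leave the evidence for expression intact if amplification is well clear of the no-RT controls.

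The supported conclusion is that cultured mouse endothelial cells express the genes for cholesterol esterification (ACAT1) and cholesteryl ester hydrolysis (NCEH1 and hormone-sensitive lipase) at levels comparable to these macrophages, relative to 18S. This suggests that they are equipped to store and remobilise cholesterol. Establishing comparable processing rates would require enzyme activity or labelled-cholesterol measurements, and extending the finding to the intact aorta would require freshly isolated or in situ endothelium.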